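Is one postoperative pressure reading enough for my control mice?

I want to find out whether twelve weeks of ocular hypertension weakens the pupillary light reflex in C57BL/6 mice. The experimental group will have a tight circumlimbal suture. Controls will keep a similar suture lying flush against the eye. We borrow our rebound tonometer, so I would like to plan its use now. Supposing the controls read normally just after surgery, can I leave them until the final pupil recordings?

Book the tonometer for every week. In Long Evans rats, a snug circumlimbal suture that leaves pressure normal at surgery causes sustained hypertension in roughly half of eyes within three to five weeks. Those eyes lose ganglion cells and acuity, which narrows the difference between controls and the experimental group. Whether mice do the same is unsettled, so assume that yours need monitoring.

1. Habituate the mice to awake tonometry on alternate days for a week, then take baselines.

2. Place the control suture under the conjunctiva with your normal mouse technique, without penetrating the sclera. Tie it so that you can see gaps between thread and conjunctiva, because flush is too snug. In rats, loose tying makes hypertension less frequent, although some eyes still develop it and loose shams still lose some acuity.

3. Read pressure two minutes after tying, then weekly in awake animals through week twelve, always between 10 am and noon. Average two measurements if they agree within 2 mmHg. Otherwise take a third and use the median.

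4. Write down your acceptance rule before collecting pupil data. A workable rule in rats requires at least 80% of an eye's readings to be below 20 mmHg, though it could pass milder rises. Set your ceiling with your mouse baselines in view, and then keep it fixed.

5. Because you are changing species, follow several unsutured mice alongside your first several shams for at least five weeks. If the tie is slack enough, the two sets of pressures should run together. If the shams climb above the unsutured mice, loosen the tie in a new batch and repeat the comparison.

For the pupil experiment, give every control a visibly gapped suture, measure it weekly until the final recording, and drop each eye that fails your written rule before comparing reflexes.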